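Can a nature film count as doing nothing? I have been reading about experiments that induce detachment, for instance by mirror gazing. Controls who watch a neutral video alone in dim light become somewhat detached too, possibly through passive immersion. The induction consequently looks weak, and an engaging article makes a better comparison.

The general point, I think, is that a control which shares the treatment's effect narrows the gap, and recruiting more people cannot widen it again.

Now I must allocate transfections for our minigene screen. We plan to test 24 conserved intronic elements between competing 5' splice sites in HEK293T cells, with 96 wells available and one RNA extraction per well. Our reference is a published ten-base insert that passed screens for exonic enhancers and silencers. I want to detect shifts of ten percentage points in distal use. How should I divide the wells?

Any replicate calculation assumes that the reference sits at zero. But that insert is my video, and my elements are the mirror. Passing exonic screens leaves it free to contain an intronic element, which in this position would most likely suppress the intron-proximal site. If it raised distal use by ten points, an element doing exactly what I seek would score nothing, however many wells I used.

I cannot just swap in one better control, as the psychologists can, because some inserts shift splicing without any recognised motif. So the candidates get 72 wells in triplicate, and the other 24 go to eight unrelated ten-base controls. Before cloning, I will screen all eight and their junctions against conserved intronic motifs as well as exonic ones. I will use their average as baseline and report any unexplained outliers. The spread among those sequences will tell me whether ten points is distinguishable, and I will recheck each hit against the most suppressive control.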